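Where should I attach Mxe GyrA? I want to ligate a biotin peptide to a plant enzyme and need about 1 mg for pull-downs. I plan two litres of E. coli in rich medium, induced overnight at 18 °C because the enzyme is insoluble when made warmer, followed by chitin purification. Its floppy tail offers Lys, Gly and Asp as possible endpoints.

Best answer. Picking a junction for easy cleavage can backfire, because an eager reaction may start before you collect the material. With this intein at 25–37 °C, the table favourites Lys, Arg and Gln can be 40–50% hydrolysed in the cell. That makes the supposedly sluggish Gly a good opening choice for warm cultures, where it can lose under about 10% and still thiolyse usefully. Labs disagree on this, so check it on a gel if you ever express a fusion that warm.

Those heavy losses depend on warmth, however, and your enzyme already commits you to 18 °C. There, expect something nearer 10%. The usual price of cooling is lower expression, which you are paying anyway.

So follow the tables and end at Lys. Bind to chitin without thiols, cleave in 200 mM MESNA with strong HEPES buffering at pH 7.4 for at least 12 hours at room temperature, and ligate as usual.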